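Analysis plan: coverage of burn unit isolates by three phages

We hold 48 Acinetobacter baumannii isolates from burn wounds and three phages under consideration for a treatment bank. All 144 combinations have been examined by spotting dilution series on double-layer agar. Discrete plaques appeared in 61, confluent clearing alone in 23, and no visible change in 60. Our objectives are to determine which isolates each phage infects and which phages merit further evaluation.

**Classification.** The 61 plaquing combinations will be accepted as infections. The other 83 will undergo broth passage, because absence of plaques in this species does not exclude replication in liquid, and clearing alone does not demonstrate it. Scoring them as resistant could understate coverage.

**Prerequisite.** Each phage must have an indicator strain yielding countable plaques. We will look beyond its propagation host, including capsule-deficient mutants if required. No negative call will be made without an indicator.

**Assay.** Overnight cultures will be diluted 1:100 in 6 ml LB, dosed at about 10^4 PFU/ml, and shaken in triplicate at 37°C over three days with daily 1:100 transfers. Samples drawn before transfers and at completion will be filtered and titred on the indicator. Controls will comprise a known host, bacteria-free phage for carryover, and phage-free bacteria for prophages or inhibitors.

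**Decision rule.** Maximum carryover is P0/100^k, where P0 is the input titre and k the number of transfers. Its final value, about 1 PFU/ml, lies below the 200 PFU/ml limit for 5 µl spots. "Replicates in liquid" will require continued detection well above carryover and clean controls. "No infection detected" will require loss of phage alongside amplification on the known host. Late or single-replicate amplification will trigger a repeat from original stock to check for mutants.

**Reporting.** Agar and broth outcomes will be tabulated separately. Evidence on how often lawns miss hosts is sparse, so we will calculate, for each phage, the share of lawn-negative isolates that support replication.

**Suppression.** We will separately compare OD600 curves with and without phage at a multiplicity of infection of 1. Wells will be inspected for aggregates, and only readings preceding clumping, roughly the first ten hours, will be analysed. An unchanged curve will not overturn a replication call, and replication will not be taken as proof of therapeutic value.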